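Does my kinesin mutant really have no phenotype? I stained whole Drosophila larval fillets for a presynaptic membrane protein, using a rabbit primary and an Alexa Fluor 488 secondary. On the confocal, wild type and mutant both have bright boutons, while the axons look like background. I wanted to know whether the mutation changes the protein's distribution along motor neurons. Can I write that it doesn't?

Best answer: Not yet. Your wild-type axons are blank, so this stain cannot show a loss there. Even impaired transport may fill boutons, while the sparse travelling pool stays below a conjugated secondary's detection limit.

Amplify that pool. After the primary, wash, postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock. Add biotinylated anti-rabbit at 1:250 overnight at 4°C, then wash. Premix avidin and biotinylated peroxidase, each 1:100 in azide-free block, for 20 minutes and apply for 25. Wash, develop in fluorescent tyramide at 1:50 in warm amplification buffer for 20 minutes, and stop with cold Tris-saline-Tween washes.

Tune dilution and timing on wild type until axons clearly exceed background without the reaction plateauing, then treat the mutant identically. Background rises too, so include no-primary and target-deficient larvae. Keep your Alexa stain for scoring boutons separately.

Tyramide is nonlinear, so report axons as brighter or dimmer, without fold changes. Support for this approach is qualitative and narrow, so compare both stains for your protein.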